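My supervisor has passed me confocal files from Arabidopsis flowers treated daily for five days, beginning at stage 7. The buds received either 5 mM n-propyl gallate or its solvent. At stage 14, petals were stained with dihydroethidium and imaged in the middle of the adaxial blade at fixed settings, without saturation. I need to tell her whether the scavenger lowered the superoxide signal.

With repeated potassium iodide, I would worry that a peroxide stain alone was hiding a rise in superoxide. Reports on that differ between labs, so I would check with both dyes. These buds received propyl gallate, however, and the question concerns the very species that was stained. The usual comparison will do. I will subtract background, average by plant and divide the treated mean by the solvent mean. A ratio convincingly below one means that the superoxide signal fell, and I will report it that way.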